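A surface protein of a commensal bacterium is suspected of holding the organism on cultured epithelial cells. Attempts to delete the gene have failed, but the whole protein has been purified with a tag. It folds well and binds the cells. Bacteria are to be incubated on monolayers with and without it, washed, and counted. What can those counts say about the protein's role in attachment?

The usual approach is to add the whole protein and expect the count to fall. This assumes that it sticks only to host cells. If it also reattaches to bacteria, it can tie extra bacteria to the monolayer.

Consider a simple accounting. Let A be the normal number of bound bacteria per cell. The added protein blocks a fraction f of that attachment and tethers B additional bacteria per cell. The count is A(1 − f) + B, so its ratio to the control is:

R = 1 − f + B/A.

Since f cannot exceed one, while tethering can raise adhesion tenfold or more, B can overwhelm even complete blocking. More protein may only increase it. To learn f, you must remove B, which requires a competitor that cannot hold bacteria.

1. Measure the tagged protein's binding to host cells and to intact bacteria separately by flow cytometry, with antibody-only controls. If it does not bind bacteria, use it whole.
2. If it binds both, express only the ligand-binding domain, guided by a predicted structure. For a lipoprotein, first remove the N-terminal region. Dropping the signal peptide may not suffice.
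3. Verify that host binding remains and bacterial binding is at background. Otherwise, move the boundaries, since even weak binding contributes to B.
4. Add fragment, whole protein or an irrelevant protein to parallel wells with the bacteria for an hour. Start at 0.1–10 µg/ml, going higher if the fragment has not saturated the cells.
5. Wash, count, and divide bacteria per cell by the irrelevant-protein value. With B absent, percent inhibition is 100 × (1 − R).

An R above one for the whole protein and below one for the fragment supports bridging and a role in attachment. Paralogs may share the blocked sites, so deletion and complementation remain desirable. If a saturating fragment leaves R at one, other adhesins may suffice, and another cell line is worth trying.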